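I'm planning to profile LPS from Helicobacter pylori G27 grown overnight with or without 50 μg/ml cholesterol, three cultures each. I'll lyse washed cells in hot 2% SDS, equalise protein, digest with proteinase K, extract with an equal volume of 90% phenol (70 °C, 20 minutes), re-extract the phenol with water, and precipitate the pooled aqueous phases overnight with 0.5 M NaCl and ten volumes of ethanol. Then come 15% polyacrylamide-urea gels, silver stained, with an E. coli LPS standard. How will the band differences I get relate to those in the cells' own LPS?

The main place where your preparation could reshape the profile is the phenol partition. Some hydrophobic LPS species favour phenol or the interface, so if cholesterol changed the glycan or lipid A, you could recover the two populations unequally. To create or erase a band difference, though, that loss would have to be strongly selective. H. pylori LPS is ordinarily recovered in the water phase, you have already dispersed it with SDS and digested the protein, and you re-extract the phenol. Salt and ten volumes of ethanol overnight should then bring down both short and long forms. I would expect some loss of yield with little distortion.

Carried-over cholesterol or cholesteryl glucosides might also seem capable of altering migration in just one condition. However, washing, phenol and ethanol remove much of that lipid, and the SDS in the gel disperses what remains, so it is unlikely to generate discrete LPS-like bands.

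Your band differences should therefore faithfully reflect differences in the cells' own LPS, both in which species are present and in substantial shifts in their proportions. Compare the same bands across lanes within the unsaturated staining range, because silver responds differently to different glycans. Use the E. coli standard as a staining and mobility reference, since it will not give exact sizes, and bear in mind that a shifted band does not identify the chemical change. Running a little of the proteinase K digest beside each purified sample is an easy way to document recovery, but the plan is sound as written.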